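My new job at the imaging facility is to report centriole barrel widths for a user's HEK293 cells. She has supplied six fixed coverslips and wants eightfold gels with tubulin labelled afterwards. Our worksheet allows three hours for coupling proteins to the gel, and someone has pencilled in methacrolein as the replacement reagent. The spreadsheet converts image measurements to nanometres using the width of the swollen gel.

The reagent on this worksheet changed, but the time did not. Three hours of methacrolein would leave the barrels enlarged only about five times while the gel reached eight. The spreadsheet would then report a little over 60% of their real width without flagging anything.

I am rewriting that line to read, "Incubate in 0.1% (v/v) methacrolein for 7–10 minutes at 37 °C, remove immediately, and wash in PBS for 5 minutes, three times, before gelation." Both limits matter. A very brief dip gives small barrels too, and drifting to 20 minutes sacrifices about 15%.

The spreadsheet also needs a column for local expansion, which is expanded diameter divided by native diameter. I will need an independent native value for the same tubulin marker, plus around 20 end-on centrioles measured at an equivalent height. The window has not been widely tested, so I want that column to agree with the gel factor before I send any widths. If it doesn't, I will ask for spare cells and bracket the timing at 3, 7, 10, and 20 minutes.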